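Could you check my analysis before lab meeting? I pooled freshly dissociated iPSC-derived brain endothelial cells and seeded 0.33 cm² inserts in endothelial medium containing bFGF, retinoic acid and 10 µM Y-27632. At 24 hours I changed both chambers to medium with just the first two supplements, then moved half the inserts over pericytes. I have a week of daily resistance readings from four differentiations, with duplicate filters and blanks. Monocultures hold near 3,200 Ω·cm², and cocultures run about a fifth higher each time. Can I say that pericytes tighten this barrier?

A quick verdict can mistake recovery from plating stress for barrier enhancement. That happens when these cells are replated without ROCK inhibitor, which can halve monoculture resistance and leave a loss for pericytes to repair. Your whole pool had Y-27632 for the first day, and your controls are high and steady, so that concern does not apply. Go ahead with the ordinary comparison.

Subtract the blank from each raw resistance and multiply by 0.33 cm². Average the duplicates, then tabulate the absolute peak for each condition in each differentiation. For the time course, divide every value by the monoculture peak from the same differentiation.

Compare the peaks as four pairs, since the differentiation is your independent replicate. Show each pair and the mean difference with its 95% confidence interval. If the interval lies above zero, say that pericytes increased electrical resistance by about 20% in this line. Describe that as a tighter paracellular barrier, since resistance does not measure transcytosis. You need no further cultures for that claim.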